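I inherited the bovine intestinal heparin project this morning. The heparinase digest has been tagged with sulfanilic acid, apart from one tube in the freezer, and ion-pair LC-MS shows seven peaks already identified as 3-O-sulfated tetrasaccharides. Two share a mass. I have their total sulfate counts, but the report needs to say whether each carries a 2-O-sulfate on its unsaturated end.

I could add Δ4,5-glycuronidase and count the survivors, since 2-O-sulfation blocks it. But that enzyme often fails on 3-O-sulfated tetrasaccharides with a free 2-OH, perhaps more than half the time. It prefers a 6-O-sulfated neighboring glucosamine, and this heparin is low in 6-O-sulfation. Survival would tell me nothing definite, even beside a fully digested control. I need Δ4,5 2-O-sulfatase, which tests the position directly.

First, I will keep the untagged tube for spectra. I will dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits of sulfatase alone, and leave it for 24 hours at room temperature. An untreated aliquot and, if available, a known 2-O-sulfated tetrasaccharide will go alongside.

Next, I will compare the LC-MS runs, following 265 nm. A positive peak must shrink while a product 79.96 Da lighter grows. After correction for ion-pairing adducts, m/z falls by 79.96 divided by the charge. Retention must change too, or I could be seeing sulfate loss in the source. Unchanged peaks probably have a free 2-OH.

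Products may already be in the digest, so I will check existing peaks for growth. For my two isomers, I will match losses to gains, preferably in fractions containing different proportions of them. Partial conversion could mean another isomer is coeluting.

Then I will record diode-array spectra of the untagged compounds. Terminal 2-O-sulfation puts the maximum near 232 nm about 2 nm lower, so I need references of both types run identically.

I will assign the position where enzyme and spectrum agree and mark the rest tentative. Glycuronidase cleavage of a separate aliquot would support a free 2-OH, but I will not demand it after desulfation, because the product may resist too. This settles only the terminal 2-position, so any important new structure needs a standard or NMR.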